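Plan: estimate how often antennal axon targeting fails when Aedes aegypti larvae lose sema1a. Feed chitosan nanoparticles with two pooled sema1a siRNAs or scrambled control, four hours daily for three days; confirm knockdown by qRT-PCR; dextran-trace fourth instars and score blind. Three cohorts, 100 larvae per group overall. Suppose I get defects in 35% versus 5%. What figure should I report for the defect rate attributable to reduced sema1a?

Let's put 35 affected larvae beside five. The control covers chitosan, feeding and tracing damage, leaving an excess of 30 per hundred, with sampling uncertainty of roughly ten either way.

Could those come from unintended silencing? A scrambled sequence cannot tell us, and neither can sema1a qRT-PCR. But partial matches usually repress weakly, often less than twofold, and feeding delivers modest doses. To move us beyond our uncertainty, they would have to misroute antennal axons in about one larva in ten. That is possible, but much less likely than an effect of the fully matched target, a known axon guidance gene.

Next we compare clocks. We dose for 12 of 72 hours, but loaded silencing complexes typically last for days, bridging the gaps. Uptake will vary, though, and existing protein lingers, so some larvae will keep enough Sema1a. We are therefore measuring partial knockdown, and complete loss could give a higher rate.

We should report an excess of 30 percentage points (95% interval roughly 20 to 40, before any cohort variation) under this sema1a knockdown regimen, alongside both raw rates and the measured knockdown. Reproducing the defect with each siRNA separately would strengthen the attribution.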